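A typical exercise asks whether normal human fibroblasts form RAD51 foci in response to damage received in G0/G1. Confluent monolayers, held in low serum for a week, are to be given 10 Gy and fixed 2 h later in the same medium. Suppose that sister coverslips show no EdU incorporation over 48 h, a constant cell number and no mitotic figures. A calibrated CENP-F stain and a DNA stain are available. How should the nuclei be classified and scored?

Classify them with the calibrated marker in the usual way. A phase marker describes a cell at fixation, which becomes a difficulty when cells can divide between exposure and fixation. In proliferating fibroblasts, for example, cells irradiated before division can appear 2 h later as G1 daughters with RAD51 foci. Such cultures need a parallel sample with mitosis blocked before the foci can be attributed to a G1 response.

Here, two days without DNA synthesis, a steady cell number and the absence of mitotic figures establish that the monolayers are not dividing. A nucleus in G0/G1 at fixation was therefore in that state when it was irradiated, and a mitotic inhibitor would have nothing to prevent.

Stain irradiated and sham-treated coverslips together for RAD51, CENP-F and DNA. Select CENP-F-low, 2N nuclei, and count foci with one threshold for all samples. An irradiated growing culture provides S/G2 cells as a positive control for the RAD51 stain. Read any excess over the sham monolayers as a response to damage received in G0/G1, and proceed without a block.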